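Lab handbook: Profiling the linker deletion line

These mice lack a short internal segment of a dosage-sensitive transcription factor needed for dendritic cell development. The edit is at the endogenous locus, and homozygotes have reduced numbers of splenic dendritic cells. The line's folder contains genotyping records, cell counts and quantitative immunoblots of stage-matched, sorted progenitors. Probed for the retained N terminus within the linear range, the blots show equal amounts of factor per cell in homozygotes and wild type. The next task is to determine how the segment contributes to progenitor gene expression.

1. Read the protein record before setting up cages. Some regulatory deletions raise a factor's abundance two- to threefold, allowing extra molecules to offset weak activity. Such lines need deletion-over-null animals to bring the dose nearer normal. This line's blots show equal protein in matched cells through a shared epitope, so that concern does not apply.

2. Intercross heterozygotes as usual. About a quarter of the pups will be homozygous and a quarter wild type, providing littermates matched for both gene copies and protein. An additional cross to a null line is unnecessary for correcting dosage.

3. Sort the progenitor stage that was used for the blots, because that is where equal abundance has been established. Apply identical gates to both genotypes to limit differences in cell composition.

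4. Sequence several mice per genotype, and include both genotypes in every preparation batch so that handling does not mimic a genetic effect.

5. Report the homozygote versus wild-type difference as the effect of deleting the segment. Include the blots so that readers can see that dosage was matched.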